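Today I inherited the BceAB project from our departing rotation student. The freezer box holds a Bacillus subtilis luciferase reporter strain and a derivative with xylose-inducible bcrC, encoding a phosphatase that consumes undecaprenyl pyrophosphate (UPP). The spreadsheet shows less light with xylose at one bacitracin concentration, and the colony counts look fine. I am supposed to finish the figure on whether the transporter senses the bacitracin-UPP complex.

I should build this figure around dose sensitivity and add a bcrC knockout. Overproduction can remove half the light nonspecifically, and good colony counts don't exclude that. At low occupancy, complex is roughly [drug][UPP]/Kd, with Kd the dissociation constant. Letting UPP pile up should therefore reduce the bacitracin needed, perhaps more clearly than depletion raises it.

I'll read light per OD at about 30 minutes, from zero drug to a subinhibitory plateau. After looking at raw heights, I'll stretch each curve to 0–100 and fit y = 100/(1 + (EC50/dose)^h) for the half-maximal dose and slope. An extra sum-of-squares F test will tell me whether one EC50 suffices.

Would a dead phosphatase do as the control? No, because catalysis itself might upset the pathway. I need mersacidin on BceAB and nisin on PsdAB, and both should be unaffected while the bacitracin curve slides left.

Other labs don't consistently get such results, so I must check mine by complementation and with bceAB on an independent promoter. Until then, I'm labeling the spreadsheet inconclusive.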